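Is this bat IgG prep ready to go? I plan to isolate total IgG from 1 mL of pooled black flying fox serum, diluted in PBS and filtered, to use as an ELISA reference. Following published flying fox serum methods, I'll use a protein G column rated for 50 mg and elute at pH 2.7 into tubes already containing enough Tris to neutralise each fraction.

People tend to fret about prolonged acid exposure, but your collection tubes already deal with that.

You are taking a resin preference from measurements on a mixture, which can mislead when the aim is to recover one component with habits of its own. That happens with recombinant black flying fox IgG1, which purifies on protein A as well as G despite the serum preference, possibly because serum holds several subclasses. A recombinant antibody therefore needs its resin chosen from its own subclass and Fc contact residues.

Your target, however, is total serum IgG, the very material those methods describe. For that purpose protein G remains the better-supported choice. Run it as written: load the diluted serum, wash until the absorbance returns to baseline, elute at pH 2.7 into the Tris, and exchange the pooled fractions into PBS.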